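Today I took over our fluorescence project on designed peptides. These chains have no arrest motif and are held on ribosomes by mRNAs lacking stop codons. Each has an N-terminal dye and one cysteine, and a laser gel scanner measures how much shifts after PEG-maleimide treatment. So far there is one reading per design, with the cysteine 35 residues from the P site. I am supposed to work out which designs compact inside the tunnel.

Changing the detector and the way the chain is held does not tell me how well an exposed cysteine reacts. That level can differ between designs, and an extended one may sit below a compact one. If position 35 is already outside, my spreadsheet merely ranks those levels. I need to find where protection begins for each design.

First, I will make single-cysteine versions at 20, 25, 30, 35, 40 and 45 residues from the P-site residue, keeping chain length fixed. If I see no protected floor or no exposed plateau, I will widen the series.

Second, I will isolate the complexes and treat them all with 1 mM of 5 kDa PEG-maleimide for two hours on ice. I will quench, precipitate the peptidyl-tRNA and run the gels. Background-corrected fluorescence gives me f = shifted/(shifted + unshifted).

Third comes the step that decides the answer. I will divide every f by the plateau of the same design and note which two positions bracket one half. A bracket farther from the P site means that more residues fit inside, and therefore that the chain is more compact.

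Fourth, I will run a known compact chain and a proline-disrupted extended one on the same kind of mRNA. If my compact reference is an arrest peptide, I must check that holding it this way preserves its boundary. Protection into the low twenties suggests extension and into the low thirties suggests compaction, but those guides come from one peptide, so my references take priority. Allowing 3.5 Å per extended residue and 1.5 Å per helical residue in a 100 Å tunnel gives a rough cross-check.

Finally, I will release the chains with RNase and confirm that protected cysteines gain label, accepting that perhaps only half the chains will shift. I will report intervals without claiming a helix, since diffuse compaction would look the same.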